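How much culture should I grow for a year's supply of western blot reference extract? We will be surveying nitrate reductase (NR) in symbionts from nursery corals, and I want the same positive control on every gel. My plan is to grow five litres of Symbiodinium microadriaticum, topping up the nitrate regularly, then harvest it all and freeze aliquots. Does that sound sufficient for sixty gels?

The cells' condition at harvest matters more than the volume. Symbiodinium kept on plentiful nitrate often has little or no detectable NR, even while growing on it. You could freeze sixty blank controls and then mistake good blots for failures. Strong accumulation follows nitrate resupply to starved cells, so establish that at small scale first.

1. Retain some replete cells for comparison. Transfer three or more exponentially growing cultures to nitrogen-free medium for four days.
2. Take a starved sample from each, then portion the remainder into 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. Avoid ammonium in the nitrate portion, where an equal share can cost roughly two thirds of the signal.
3. Keep the flasks at about 150 μmol photons/m²/s, as induction is poorer in darkness.
4. Collect at three and six hours and extract at once. Don't leave cells waiting in nitrate-free wash, because the band can vanish within hours.
5. Run the extracts with purified plant NR. Subtract background from the band near 110 kDa and divide by cytochrome f near 32 kDa. Transcripts are no substitute, since they often don't follow the protein.
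6. If plant NR is missing, fix the blot. If it appears but induced cells show nothing, investigate induction, extraction and antibody recognition. If both appear and loading is sound, an empty replete lane probably just means low abundance.
7. Verify the band by mass spectrometry or peptide competition.

These conditions have been established in very few strains, so vary the starvation and harvest times until the rise is repeatable. Then find the culture volume that yields one clear lane, multiply by sixty, add a margin and induce that batch identically. Freeze single-use aliquots and test a thawed one.

Interpret the survey with similar care. Coral signals can be weak and brief even after nitrate addition, and judging assimilation takes activity or isotope measurements.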